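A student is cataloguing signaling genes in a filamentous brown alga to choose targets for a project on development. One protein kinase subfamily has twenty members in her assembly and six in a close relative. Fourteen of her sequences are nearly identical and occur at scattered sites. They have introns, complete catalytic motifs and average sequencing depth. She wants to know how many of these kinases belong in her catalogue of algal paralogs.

She should identify the repeated unit around the fourteen genes and count its copies before entering them as paralogs.

Question 1. Why are her present checks insufficient?

Answer. A large endogenous DNA virus can carry an intact, spliced, host-like gene that gets annotated at every insertion. Depth stays average because each insertion is real.

Question 2. How can she test that possibility?

Answer. She should align the flanks, extend a consensus of shared sequence to both termini, and use protein profiles to seek viral polymerase, capsid and envelope genes. After mapping it back, she divides total nonoverlapping matched length by consensus length, checking the result against half the number of element-host junctions. About fourteen viral copies would suggest one kinase per copy, which she must confirm locus by locus.

Question 3. What should the catalogue contain?

Answer. Kinases in ordinary algal sequence count as host genes, once checked for allelism. Virus-borne copies are listed separately, and ambiguous fragments remain unresolved. The relative needs the same screening before she compares totals, because it may carry a different amount of the virus.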